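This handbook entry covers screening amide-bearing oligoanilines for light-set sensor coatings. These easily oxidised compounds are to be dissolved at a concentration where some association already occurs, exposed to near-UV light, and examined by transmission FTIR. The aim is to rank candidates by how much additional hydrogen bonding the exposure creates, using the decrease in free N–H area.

A hasty ranking might award first place to the compound that merely oxidises most. In chloroform, illuminated alkyl triarylamine trisamides lose free N–H absorbance out of all proportion to their detected radicals. Each radical may disturb several neutral molecules, or more molecules may react than EPR registers. Oligoanilines are plausible candidates for similar trouble.

1. Keep half of each solution dark, at the same age and temperature, to isolate the effect of light.
2. Record FTIR and UV-Vis-NIR spectra of both halves promptly, since products can change. Search broadly for oxidation bands, whose positions depend on the compound.
3. Calculate α = 1 − A/A₀ from free N–H areas. Use fully dissociated neutral material for A₀, matching concentration and path length because both affect absorbance.
4. Accept α as bonding when normal stack bands replace the loss and oxidation bands are absent. With oxidation, record a ceiling and subtract nothing, since radical counts cannot apportion the loss.
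5. Rank the unoxidised candidates by their gain in α, and shortlist oxidised ones only on independent structural evidence.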